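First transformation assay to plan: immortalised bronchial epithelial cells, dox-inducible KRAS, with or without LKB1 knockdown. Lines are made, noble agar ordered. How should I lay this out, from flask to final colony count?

I would run control and LKB1 shRNA, each with and without dox, in triplicate six-well wells across three independent experiments. Include A549 as a positive control and parental cells with dox as a negative.

1. Confirm knockdown and KRAS induction by western, choosing the lowest effective dox dose, usually 100 to 1,000 ng/ml. Any serum should be tetracycline-free.
2. Autoclave 1.2% and 0.7% noble agar in water and hold at 42°C. Warm 2× complete medium to 37°C. If yours only comes as 1×, dilute 3% agar into it instead.
3. Pour 1.5 ml bases at 0.6% and let them set for 30 minutes.
4. Harvest subconfluent cells, neutralise the trypsin, strain at 40 µm and count.
5. Plate 10,000 cells per well in 1.5 ml of 0.35% agar, mixed below 40°C, with dox in both layers where needed. Prepare one condition at a time, with spare volume, because it sets quickly.
6. Once set, add 0.5 ml medium. Check for single cells the next morning.
7. Feed every two to three days with fresh dox for three to four weeks.
8. Stain with 0.005% crystal violet, image whole wells and count blind above a preset diameter, such as 100 µm.

Compare experiment means, testing whether knockdown increases the dox response. Pilot 5,000 to 20,000 cells first, since KRAS alone often gives few colonies in bronchial cells.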